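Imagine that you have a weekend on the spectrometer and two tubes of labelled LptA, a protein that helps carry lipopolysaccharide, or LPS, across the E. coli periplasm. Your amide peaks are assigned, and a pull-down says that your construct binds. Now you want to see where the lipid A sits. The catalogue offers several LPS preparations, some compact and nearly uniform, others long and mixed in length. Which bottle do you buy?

Most of you will pick the compact one, rough LPS. But it is greasy and disperses badly. It can serve in a pull-down and still leave your NMR peaks motionless, even with detergent present.

Buy the long one, smooth LPS. Your protein can ignore the O-antigen entirely and still benefit, because those water-loving sugars help spread the material through the sample.

Since the chains vary, dose by mass, in matching buffer with no detergent. Begin around 0.1 mg/mL and head for 0.8. On the way, keep dividing your peak heights by the original ones. Why? Smooth LPS still forms micelles, and binding to them is probably why certain proteins lose whole domains from their spectra between 0.2 and 0.5 mg/mL. Take that check seriously, because the mapping evidence comes from one laboratory-purified serotype, and your commercial bottle may behave differently.

If the heights hold, combine the shifts as √(ΔδH² + (0.14ΔδN)²), colour everything above twice the standard deviation, and see whether the colours gather in one place. Expect hundredths of a ppm and no levelling off. You can report a binding region from that, but you cannot report a Kd.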